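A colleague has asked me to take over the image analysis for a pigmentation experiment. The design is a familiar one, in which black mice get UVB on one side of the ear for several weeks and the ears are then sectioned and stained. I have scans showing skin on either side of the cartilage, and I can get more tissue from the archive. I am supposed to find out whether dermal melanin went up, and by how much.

My instinct is to let the unlit side stand for normal skin, but I can't assume it stayed normal. In C57BL/6J ears, its dermal melanin can drop below that of unirradiated mice while the lit side gains and the total hardly changes. A side-to-side comparison would count that loss as extra gain. If the two balanced, subtraction would give me twice the real increase, even with identical starting values.

My first job is therefore to find matched, sham-irradiated animals in the archive. Shielded opposite ears are only secondary controls, since systemic treatments can darken them. If there are no shams, I can report an asymmetry and nothing more.

Next I'll have sham and treated sections stained together, and I'll threshold them alike. Each image needs four outlines, because each side has an epidermis and a dermis, and the layers respond differently.

I'll record area fraction, but I'll calculate with melanin-positive area per millimeter of ear length. Thickening won't dilute that measure, and I can add it across sides.

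After averaging sections within each mouse, I'll take the group means. E and S will be the exposed and shaded dermis, and E0 and S0 the same anatomical sides in shams. I'll compute E/E0, S/S0 and (E + S)/(E0 + S0), each with a confidence interval, and then repeat everything for the epidermis.

I'll read S/S0 first, since a baseline-adjusted ratio within the ear is inflated by its reciprocal. It is also my check on a pattern that comes from a single laboratory and may not hold for every strain or dose. E/E0 then gives the local increase, and the sum decides whether I can claim a net gain.

If the sides diverge and the sum holds steady, I'll write that the distribution changed. I won't say that pigment crossed the cartilage, which hasn't been shown, or that a nonsignificant difference proves the total was conserved.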